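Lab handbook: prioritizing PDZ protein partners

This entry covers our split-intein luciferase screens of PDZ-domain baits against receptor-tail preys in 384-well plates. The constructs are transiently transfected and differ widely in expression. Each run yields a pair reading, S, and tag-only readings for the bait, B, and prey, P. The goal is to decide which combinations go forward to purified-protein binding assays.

1. Include 60 to 80 unrelated pairings in every run, spread over the candidates' B × P values. They reveal background at each expression level.
2. From these pairings only, obtain the intercept α and slope β of log S versus log(B × P). The slope can be well below one, so plain division by B × P can unfairly demote abundant proteins.
3. Advance the candidates with the largest log S − α − β·log(B × P). This measures how far each exceeds a comparably expressed non-binding pair.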